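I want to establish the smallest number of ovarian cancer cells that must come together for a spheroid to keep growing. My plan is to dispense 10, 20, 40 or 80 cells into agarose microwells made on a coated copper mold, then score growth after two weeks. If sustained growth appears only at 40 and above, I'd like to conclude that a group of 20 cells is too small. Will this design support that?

Count the cells left outside the aggregates before you assign any threshold. Copper-molded agarose can strand roughly a tenth to a half of a dose on the walls, mostly for days, and coating the mold is no guarantee against it. A failed "20-cell" aggregate might have contained ten, so the present design can't show that 20 are too few.

At each dose, check delivery by counting trial dispenses and fill about five additional wells. Search them through their entire depth, starting at the rim, after about two hours and once more a day later. Looking only at the aggregate will miss the stranded cells. Calculate founders as cells delivered minus cells outside, and state both numbers and the time of the count.

Where essentially all cells collect, the delivered dose is the founder number. If many stay stranded, try air-formed wells and repeat the inspection before committing two weeks. Then choose doses that really produce aggregates of about 20 and 40 cells, and base the threshold on those founder counts.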